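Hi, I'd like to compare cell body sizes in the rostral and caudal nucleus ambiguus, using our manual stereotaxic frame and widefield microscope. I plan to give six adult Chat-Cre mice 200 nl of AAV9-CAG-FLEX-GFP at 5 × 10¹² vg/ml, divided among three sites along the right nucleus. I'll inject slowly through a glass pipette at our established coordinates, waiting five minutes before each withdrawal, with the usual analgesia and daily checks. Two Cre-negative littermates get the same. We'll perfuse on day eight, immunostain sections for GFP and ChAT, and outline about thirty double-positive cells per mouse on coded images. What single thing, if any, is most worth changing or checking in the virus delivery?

I start with what leaves the pipette: 200 nl at 5 × 10¹² vg/ml is 10⁹ genomes per mouse, in about 67 nl per site. That is an ordinary dose in small volumes. Slow injection through glass and a five-minute wait should limit both tissue damage and reflux up the track.

The nucleus is narrow, so some virus will spread beyond it. Most neighbouring cells lack Cre and should stay dark, while the Cre-negative littermates will reveal leaky expression from this preparation. Facial motor neurons just rostral to the target could be labelled and would also be ChAT-positive, but they form a recognisable nucleus, as do the more distant hypoglossal and dorsal vagal neurons. Assigning cells to rostral or caudal ambiguus already requires that anatomy. Virus escaping into blood or cerebrospinal fluid will be too dilute to affect these measurements.

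Once the vector is inside the neurons, my main question is timing, because day eight precedes peak AAV expression. That would matter for filling distant terminals. Here only cell bodies are needed, and AAV9 with a strong CAG promoter, followed by antibody detection, should show them adequately by then. The short interval also leaves little time for GFP overload to swell or shrink the cells.

Could uneven labelling distort the comparison? Brighter cells can look slightly larger in widefield images, and transduction will vary with distance from each deposit. However, three sites spread the dose along the nucleus, these somata are large relative to the optical blur, and ChAT gives a second view of each cell that does not depend on viral expression. Thirty cells per mouse requires only a modest fraction of the population, and coded images protect the outlining from expectation.

I see no delivery risk large enough to justify a change or an extra check, so I would go ahead as planned.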